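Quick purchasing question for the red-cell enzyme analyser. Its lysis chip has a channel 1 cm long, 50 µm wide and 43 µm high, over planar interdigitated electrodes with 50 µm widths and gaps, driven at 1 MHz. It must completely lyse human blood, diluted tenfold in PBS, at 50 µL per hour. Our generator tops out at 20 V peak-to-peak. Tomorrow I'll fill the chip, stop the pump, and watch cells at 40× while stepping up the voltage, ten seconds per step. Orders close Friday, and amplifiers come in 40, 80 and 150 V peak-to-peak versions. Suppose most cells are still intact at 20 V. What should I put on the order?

It helps to ask first what stopping the pump changes. The channel holds about 22 nL, so at 50 µL per hour a cell spends roughly 1.5 seconds inside. Ten seconds therefore looks like a generous test. However, the field also moves cells. In PBS at 1 MHz, red cells are pushed away from the strong field at the electrode edges, and in still liquid they can shelter in weak spots. Flow carries them across gap after gap. Survival in your stopped chip could therefore understate lysis in use.

Next, consider the field strength. At 20 V peak-to-peak, the peak is 10 V across 50 µm, or about 2 kV/cm. That puts somewhat under a volt across a red cell membrane, near the threshold for making pores, so position matters a great deal. Porated cells can also take longer than ten seconds to swell and release their contents. The frequency is less of a concern, since the membrane still charges almost fully at 1 MHz.

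It is tempting to buy more voltage anyway, but PBS does more than keep cells isotonic. It conducts well, about 1.5 S/m, and so it heats. A rough estimate gives a rise of 15 °C at 20 V. Heating grows with voltage squared, making that about 60 °C at 40 V, while 80 or 150 V would probably boil the sample. The exact figures depend on how the chip sheds heat, but this tiny flow removes almost none, and the liquid warms well within its transit time. An amplifier could thus give convincing lysis while destroying the enzymes you want to measure.

Put no amplifier on the order. I am fairly sure the larger two would overheat this chip, and even 40 V seriously risks the enzymes. Complete lysis at 20 V remains unproven, but intact cells in stopped liquid would not rule it out. Make one change tomorrow: run at 50 µL per hour and judge lysis by counting intact cells in the collected outflow against a voltage-off sample.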